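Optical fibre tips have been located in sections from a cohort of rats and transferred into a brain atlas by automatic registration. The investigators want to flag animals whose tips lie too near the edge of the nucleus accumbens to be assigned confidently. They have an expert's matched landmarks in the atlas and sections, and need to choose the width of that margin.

Write G for the correct mapping and T for the computed one. An expert seeking landmark a clicks h, missing by e = G(h) − a. Registration adds r = T(h) − G(h), so the observed mismatch is e + r. Only registration error carries over to the tips, but e can be several times larger, and reclicking conceals its systematic part.

Make G known by reslicing and realistically deforming the atlas. Have expert and software process that stack blind. Report |e|, |e + r|, and |T(s) − G(s)| at true landmark positions s. Start the margin from the last, allowing extra because real tissue registers less cleanly.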